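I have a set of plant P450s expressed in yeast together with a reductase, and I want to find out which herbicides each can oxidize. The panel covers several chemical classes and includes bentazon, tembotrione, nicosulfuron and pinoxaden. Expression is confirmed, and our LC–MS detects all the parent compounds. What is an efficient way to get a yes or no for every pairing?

Choose the assay herbicide by herbicide, since using just one can turn real activities into apparent negatives.

Bentazon and tembotrione can go straight into induced cultures. Nicosulfuron should go into microsomes, because cells containing a competent enzyme may release no detectable product. Use 250 µg of microsomal protein per 100 µL of 50 mM Tris-HCl, pH 7.5, with 200 µM substrate and 1 mM NADPH. After 20 to 120 minutes at 28 °C, add one volume of acetonitrile:hydrochloric acid (99:1), spin, and analyze immediately against empty-vector and minus-NADPH controls. Verify products by accurate mass and fragmentation.

What makes a "no" credible is a known enzyme succeeding on that herbicide in that format. Maize CYP81A9 serves for nicosulfuron. Your expression data cannot substitute for this.

For anything lacking such validation in microsomes, treat a negative as pending. Feed induced cultures for 24 hours, alongside empty-vector yeast, and compare the supernatants by LC–MS before deciding. This matters especially for pinoxaden and clodinafop, which can give small product peaks in cells and none in microsomes.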